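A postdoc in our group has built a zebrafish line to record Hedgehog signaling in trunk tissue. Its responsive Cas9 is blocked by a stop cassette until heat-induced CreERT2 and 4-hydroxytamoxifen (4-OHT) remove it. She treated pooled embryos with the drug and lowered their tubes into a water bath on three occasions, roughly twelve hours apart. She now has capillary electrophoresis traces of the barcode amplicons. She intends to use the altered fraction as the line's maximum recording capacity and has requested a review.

These traces cannot establish the maximum, because the induction probably left most cells locked. Changing the pathway, heater or readout does not remove the dependence on heat-induced CreERT2. Each dip likely produces a short burst of enzyme that recombines few cells, and three distant dips may achieve little beyond the first. Closely repeated pulses with drug always present can raise editing severalfold with no obvious rise in deaths. A thermocycler makes that many pulses practical.

With a new clutch, she should apply 37°C for 35 minutes at 8 hours post-fertilization (hpf) and follow it with overnight incubation in 10 µM 4-OHT at 28.5°C. At 24 hpf, each barcode carrier goes into a separate PCR tube with 100 µl of 10 µM 4-OHT in embryo medium. The essential step is a run of 16 cycles, each comprising 25 minutes at 37°C and 45 minutes at 28.5°C. The lid heater stays off, and the solution is renewed when cycle four ends. At around 48 hpf, the embryos move to dishes of 10 µM 4-OHT for four hours at 28.5°C. She then washes them and selects for the Cas9 marker if her line has one.

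On day three, she can screen trunk amplicons for size shifts, but she should quantify by sequencing. Siblings shocked once provide the baseline, and siblings cycled without 4-OHT should show no edits. A Hedgehog inhibitor maintained throughout induction tests specificity, as does tissue where the promoter is largely silent. Any Cas9 fluorescence will indicate how long recording lasts.

She should anticipate more deletions spanning several sites, keep short fragments through cleanup, and disclose how many cannot be mapped. Recurring edits will also limit clonal interpretation.

This schedule is only a starting point for a Hedgehog line, and the separate contributions of pulse count, spacing and drug exposure are unknown. She should confirm the gain and monitor survival to day six before expanding.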